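A bacterial geneticist would naturally assume that a mutant sensor kinase giving normal reporter output is a normal enzyme. Once purified, however, it may phosphorylate itself very slowly, its residual activity having been enough for the reporter. Direct and downstream measurements can disagree while both are correct.

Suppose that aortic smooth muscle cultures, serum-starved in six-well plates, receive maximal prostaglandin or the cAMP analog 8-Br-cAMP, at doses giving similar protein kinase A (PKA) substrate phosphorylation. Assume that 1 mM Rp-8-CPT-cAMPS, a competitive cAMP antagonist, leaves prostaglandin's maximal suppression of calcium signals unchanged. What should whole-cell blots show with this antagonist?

We are predicting enzyme activity from a response at its plateau, where sizeable losses can be absorbed unnoticed.

- The mutation corresponds to the antagonist.
- The reporter corresponds to calcium suppression, which probably needs only a small PKA pool.
- The purified kinase assay corresponds roughly to the blot, which sums many pools.

Predicting unchanged bands would therefore underestimate inhibition.

Reserve is specific to the readout, although the extent of each loss must be learned by measurement. In these cells, expect analog-evoked phosphorylation to disappear and prostaglandin-evoked phosphorylation to fall partway, despite the intact functional maximum. Include unstimulated lanes and, for each stimulus, report 1 − (increase over basal with antagonist)/(increase over basal without antagonist).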